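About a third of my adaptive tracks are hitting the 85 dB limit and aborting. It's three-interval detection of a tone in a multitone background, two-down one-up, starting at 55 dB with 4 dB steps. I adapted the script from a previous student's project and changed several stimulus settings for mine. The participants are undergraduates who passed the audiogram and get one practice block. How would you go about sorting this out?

I'd first suspect that an inherited setting no longer suits your stimuli, especially the protected band around the target. Plot the aborted tracks, then run a few yourself.

- If you struggle too, compare the scripts. Check that the protected band follows your target frequency and that masker level hasn't changed from total to per tone. Check the frequency range too, since confining a few random tones to about three octaves around the target can make it much harder to pick out, adding roughly 20 dB.
- If performance stays at chance even at high levels, check interval scoring, target routing and clipping.
- If failures cluster in particular listeners or early blocks, they probably haven't learned what to listen for. Add a target reminder, feedback and several practice blocks, and start at 70 dB.

If aborts persist, lower the masker 10 dB and keep the limit. Record aborted tracks as above ceiling, since dropping them biases thresholds downward.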